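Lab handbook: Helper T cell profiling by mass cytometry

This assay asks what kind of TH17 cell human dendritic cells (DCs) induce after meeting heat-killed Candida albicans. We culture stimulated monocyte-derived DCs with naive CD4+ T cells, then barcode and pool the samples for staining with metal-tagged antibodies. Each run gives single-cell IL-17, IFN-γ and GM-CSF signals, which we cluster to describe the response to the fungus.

1. Prepare DCs primed for 48 h, DCs primed for 3 h and unstimulated DCs from every donor. This comparison matters most. Dectin-1 triggers IFN-β, which induces integrin β8 over many hours. Only then can αvβ8 and MMP14 release the active TGF-β that restrains IFN-γ. Early T cell addition can therefore reverse the phenotype, and barcoding cannot correct that.

2. Follow active TGF-β with reporter cells throughout priming, including when T cells go in, to see whether you have waited long enough. An ELISA on acid-treated supernatant reads total TGF-β and misses the change.

3. Co-culture 1:1 for five days, then restimulate and stain. Those days do not make up for an early start.

4. Supplement parallel 3 h co-cultures with 20 ng/ml active TGF-β1. If its absence is the cause, co-producers should shrink from most IL-17+ cells to around a fifth.

5. Treat parallel 48 h co-cultures with 5 µg/ml anti-TGF-β receptor II. A rebound shows that TGF-β was holding IFN-γ down.

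6. Export total IL-17+ frequency and the ratio of double-positive cells to all IL-17+ cells, since the ratio can move while the total stays level.

7. Sort IL-17+ cells from spare wells, because mass cytometry destroys its sample. Compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3. GM-CSF separates these states less well, and no profile proves pathogenicity in vivo.

8. If co-producers still dominate at 48 h, examine type I interferon. Both blocked signaling and excess IFN-β prevent TGF-β activation, and excess also reduces IL-17+ frequency.

9. Attach the priming time to every conclusion. The 48 h setting is workable but rests on few donors and is not a proven optimum. Repeat step 2 for other DC types, receptors or live fungi.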